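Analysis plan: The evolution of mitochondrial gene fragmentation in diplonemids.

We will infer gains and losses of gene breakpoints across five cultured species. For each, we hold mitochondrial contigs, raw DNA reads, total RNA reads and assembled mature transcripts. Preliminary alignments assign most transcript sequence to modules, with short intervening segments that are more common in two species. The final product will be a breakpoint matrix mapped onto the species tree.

The usual approach scores each unmatched segment as another module, which can mistake heavier editing for greater fragmentation. Dense A-to-I and C-to-U editing at module ends halts ordinary alignments, and each falsely inferred module adds a false breakpoint to the tree. We will therefore test both neighbours of every segment before building the matrix.

1. We will extract genomic sequence following the upstream match and preceding the downstream match, in transcript orientation, taking the segment length plus 20 bases.
2. We will recode G to A and T to C in genome and transcript, and extend both matches without gaps, allowing each to contribute.
3. With the bases restored, we will require mismatches to pair genomic A with cDNA G or genomic C with cDNA T. Very short fits will remain uncertain, since the chance probability for L bases is 0.5^L at equal base frequencies.
4. Remaining junctional T runs, up to about 50 nucleotides, will be considered as appended uridines.
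5. Accepted extensions will enlarge existing modules and add no breakpoint. Editing clusters, appended uridines and ambiguous boundary bases will be recorded separately.
6. We will remap RNA with a reduced-alphabet aligner, exclude variants using DNA reads, and seek precursors connecting each extension to its module body and unprocessed flank. We will also check whether editing improves protein similarity to homologues.
7. Segments fitting neither flank will be sought in all contigs and raw DNA reads with the same tolerance. Only a supported, separate locus will count as a new module. The rest will be unassigned and scored as missing data, since chromosomes may be unsampled.

Evidence that editing produces false mini-modules is still narrow, so each gap will be judged individually. Relatives will guide inspection only, because both editing and true fragmentation differ among lineages. We will reconstruct gains and losses with and without the uncertain boundaries.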